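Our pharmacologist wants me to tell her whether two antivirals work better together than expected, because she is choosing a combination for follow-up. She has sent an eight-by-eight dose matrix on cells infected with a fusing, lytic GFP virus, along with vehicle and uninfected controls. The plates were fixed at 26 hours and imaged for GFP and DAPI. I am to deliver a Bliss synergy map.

Bliss predicts combined inhibition as A + B − AB, so I need sound fractional inhibitions first. GFP alone may not supply them. Dying syncytia can go dark while still attached, and their nuclei would pass as uninfected. That probably affects vehicle and low doses most. Each drug could look feeble alone, making an ordinary combination seem synergistic.

Before fitting anything, I will locate syncytia in DAPI by retaining clumps, grouping close nuclei and filtering by size. My cutoffs must capture hand-marked examples while leaving equally dense uninfected wells nearly empty of detections. With GFP thresholded against uninfected wells, I will count the fraction of nuclei belonging to either mask, each once. The Bliss inputs then become (vehicle − treated) / (vehicle − uninfected), using same-plate means.

She will also get maps of GFP area, syncytium count and area, and cell number, since detached cells cannot be scored. I will ask for uninfected, treated wells to exclude clumping. Evidence for this fading is limited to one virus and cell line, so I will inspect overlays and see whether the synergy depends on which score I use.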